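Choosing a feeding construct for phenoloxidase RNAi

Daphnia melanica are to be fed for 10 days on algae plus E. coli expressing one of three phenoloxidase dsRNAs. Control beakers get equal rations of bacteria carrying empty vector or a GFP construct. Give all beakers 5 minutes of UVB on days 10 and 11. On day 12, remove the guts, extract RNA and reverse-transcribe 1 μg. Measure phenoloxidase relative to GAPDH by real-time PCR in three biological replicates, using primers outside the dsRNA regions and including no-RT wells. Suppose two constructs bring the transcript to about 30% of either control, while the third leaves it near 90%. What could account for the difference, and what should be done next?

Everything is normalised to GAPDH, so a shift in that gene could mimic knockdown. However, it would have to rise roughly threefold with just two constructs, although all groups share the UVB and bacterial ration, and the GFP group also receives dsRNA. That is unlikely, and with equal RNA input it would be visible as GAPDH amplifying about 1.7 cycles earlier.

The sensible reading is that two constructs give about 70% knockdown and the third works poorly, perhaps through lower dsRNA yield, stability or processing into effective siRNAs. Drop the third. Take either effective construct into the phenoloxidase activity and UVB experiments, and use the other to confirm that any phenotype is specific.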